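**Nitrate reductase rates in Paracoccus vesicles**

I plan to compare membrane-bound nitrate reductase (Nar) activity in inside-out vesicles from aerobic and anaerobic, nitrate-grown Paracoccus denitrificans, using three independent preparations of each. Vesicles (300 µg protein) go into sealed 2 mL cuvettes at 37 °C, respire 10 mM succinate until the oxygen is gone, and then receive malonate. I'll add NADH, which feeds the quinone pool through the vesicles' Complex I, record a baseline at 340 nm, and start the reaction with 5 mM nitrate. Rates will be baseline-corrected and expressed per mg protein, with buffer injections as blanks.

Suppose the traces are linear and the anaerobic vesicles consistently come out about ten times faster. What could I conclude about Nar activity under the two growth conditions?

Once oxygen is gone and malonate blocks succinate dehydrogenase, the nitrate-dependent fall at 340 nm reports electron flow from NADH through Complex I and the quinone pool to Nar, at about one NADH per nitrate.

Could Complex I be setting the pace? To create a false tenfold difference, it would have to be severely deficient in the aerobic vesicles. Aerobically grown Paracoccus respires vigorously through Complex I, so its membranes have ample capacity to supply a slow nitrate reductase. Any ceiling would be met first by the fast, anaerobic vesicles, which would narrow the gap you measure. The difference also fits Nar regulation, since the enzyme is induced by low oxygen together with nitrate.

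With linear, blank-corrected traces agreeing across three independent preparations, you could conclude that anaerobic growth on nitrate gives much higher membrane-bound Nar activity than aerobic growth, about tenfold per mg protein when measured as NADH-dependent nitrate reduction.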